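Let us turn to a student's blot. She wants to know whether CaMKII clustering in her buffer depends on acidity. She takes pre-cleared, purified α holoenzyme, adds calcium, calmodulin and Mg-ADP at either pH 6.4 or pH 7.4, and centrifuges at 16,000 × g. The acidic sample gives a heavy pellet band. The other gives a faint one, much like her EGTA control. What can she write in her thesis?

A hasty verdict would dismiss that faint band as a false negative and send her off to repeat everything in the ultracentrifuge. Where would that worry come from? It comes from the β isoform. Clusters of β appear to be smaller or more loosely packed, so they largely stay up at 16,000 × g, and you need 30 min at 100,000 × g to see them above background.

But look at which protein she used. It is α, and a microcentrifuge collects α clusters perfectly well. Her acidic tube shows this very protein pelleting in this very rotor. She can read the blot in the ordinary way.

So have her quantify both bands from every tube, adjusting for how much of each fraction she loaded. She divides the pellet by pellet plus supernatant, then reports that value for each pH, the value for the EGTA control, and the ratios to that control. If replicates agree, she can write that her enzyme forms sedimentable clusters at pH 6.4, with no detectable increase at pH 7.4 under these conditions.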